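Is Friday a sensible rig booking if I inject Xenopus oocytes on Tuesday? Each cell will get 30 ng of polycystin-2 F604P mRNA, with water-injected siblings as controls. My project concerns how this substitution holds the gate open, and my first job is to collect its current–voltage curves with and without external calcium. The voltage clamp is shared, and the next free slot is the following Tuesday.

Yes, take Friday. Three days is an ordinary incubation for this construct.

The time to worry about a short incubation is when you express wild-type polycystin-2. That channel can look silent at days 3–5 and calls for about 90 ng of mRNA and a full week. Using F604P as its stand-in is also risky, since the two can respond oppositely to polycystin-1. You, however, are injecting the gain-of-function mutant in order to learn about the mutant itself, so neither concern applies.

Keep your dose at 30 ng, as doubling it can kill most of the cells by day 5. Begin in buffered 100 mM NaCl with no added calcium. From a holding potential of −50 mV, give 400 ms pulses between −100 and +100 mV, spaced 20 mV apart, and read the current as each pulse ends. Repeat with 2 mM calcium, and put the water-injected siblings through the same sequence that day. Then report the curves as properties of F604P.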